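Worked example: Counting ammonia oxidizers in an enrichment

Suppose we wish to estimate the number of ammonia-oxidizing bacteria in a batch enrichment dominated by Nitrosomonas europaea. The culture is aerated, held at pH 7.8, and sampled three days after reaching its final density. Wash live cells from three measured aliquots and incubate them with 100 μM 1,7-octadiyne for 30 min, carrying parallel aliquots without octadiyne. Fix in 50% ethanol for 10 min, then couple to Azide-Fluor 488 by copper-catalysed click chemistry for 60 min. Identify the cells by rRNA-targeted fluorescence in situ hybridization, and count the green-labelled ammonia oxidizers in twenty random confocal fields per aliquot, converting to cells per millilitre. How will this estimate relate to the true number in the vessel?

Octadiyne labels ammonia monooxygenase only when the enzyme turns over, so the question is whether cells three days past growth can still activate it. With pH and aeration maintained, the culture has most likely run out of ammonium. However, N. europaea retains its monooxygenase and much of its oxidizing capacity through weeks of starvation. Three days is short by comparison, and the cells also keep enough ribosomes for hybridization.

Turnover needs reductant too, which is scarcer in washed, starved cells. The demand is small, though. Roughly ten thousand enzyme copies, each turning over a few to tens of times before inactivation, would need on the order of a hundred thousand electrons per cell. An active cell oxidizes a few femtomoles of ammonia per hour, or about a billion molecules in 30 minutes. Endogenous metabolism at even a thousandth of that rate would cover the labelling. The probe, at 100 μM, is in large excess over enzyme. Moreover, you are counting cells, so a dimmer cell still counts provided it exceeds the no-octadiyne background.

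The estimate should therefore be close to the true number, with nearly all hybridization-positive ammonia oxidizers also green, subject to ordinary washing losses and counting error. The fraction of those cells that are green in your existing images will show directly how complete the labelling was.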